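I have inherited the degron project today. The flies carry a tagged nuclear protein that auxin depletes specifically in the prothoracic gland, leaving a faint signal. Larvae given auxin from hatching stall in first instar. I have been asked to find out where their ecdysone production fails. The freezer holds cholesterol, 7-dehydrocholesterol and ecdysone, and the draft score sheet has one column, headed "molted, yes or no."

That faint signal makes me expect some remaining hormone synthesis. If all the enzymes are merely running low, either sterol could still get most larvae into a small L2. I would tick "yes" and wrongly blame cholesterol delivery, so the score sheet has to change first.

I will record instar and size on day 5 at 25°C, with vehicle and undepleted controls alongside. For each sterol, I will subtract the vehicle L3 fraction from its L3 fraction and divide by the same difference for ecdysone. A result near one means full rescue. If ecdysone barely produces L3 larvae, I must fix that before interpreting anything.

What would convince me of a delivery problem? Cholesterol would have to support essentially normal development, as it does for an npc1a knockdown, which I will include. Poor rescue by cholesterol but full rescue by 7-dehydrocholesterol would put the last limiting step between them.

If only ecdysone works fully, I cannot separate a later block from general weakness. I should order 5β-ketodiol and 5β-ketotriol to distinguish a jump from a gradual rise. A gradual rise would remain provisional until ring gland transcripts agreed.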